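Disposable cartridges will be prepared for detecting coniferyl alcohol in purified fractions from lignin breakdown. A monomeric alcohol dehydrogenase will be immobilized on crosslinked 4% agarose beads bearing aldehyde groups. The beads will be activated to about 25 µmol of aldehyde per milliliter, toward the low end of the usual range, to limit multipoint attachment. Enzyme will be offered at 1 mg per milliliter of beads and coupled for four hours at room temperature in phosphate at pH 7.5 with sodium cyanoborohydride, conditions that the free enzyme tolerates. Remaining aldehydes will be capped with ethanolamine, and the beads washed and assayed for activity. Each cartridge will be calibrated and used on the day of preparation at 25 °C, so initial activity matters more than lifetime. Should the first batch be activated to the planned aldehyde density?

One milligram of a typical monomeric dehydrogenase is roughly 25 nmol, so the beads will carry about a thousand aldehydes per enzyme molecule. There is no shortage of capacity, and even this modest activation could put several aldehydes within reach of one bound protein. Knowing that the free enzyme tolerates the coupling mixture rules out simple damage from buffer or reductant, but it does not tell me how the enzyme tolerates being tethered.

How many of those nearby aldehydes will actually react? Extensive multipoint attachment is favored near pH 10, where lysines are substantially unprotonated. At pH 7.5 only about one lysine in a thousand is in that form at any moment, and the less basic amino terminus is favored. Cyanoborohydride makes each trapped link permanent, so some lysines will join over four hours, but I expect few bonds per molecule. Ethanolamine then stops further attachment and blocks groups that might otherwise react with components of the samples.

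The other ways of losing activity look small. A monomer has no subunits to shed during washing. The wide pores of 4% agarose readily admit the protein, coniferyl alcohol and cofactor, and the light loading limits crowding and diffusion problems. Some molecules may bind with their active sites obstructed, but fewer aldehydes would not reliably cure that. Calibrating each cartridge on its day of use also absorbs a moderate loss, provided enough signal remains.

Lowering the density further might spare some activity per bound molecule, but coupling at this pH is already fairly slow, and I could simply leave more enzyme in the washes. What matters is the activity per cartridge, and nothing here suggests that trade would improve it. I am reasonably confident of usable beads, although I cannot predict the fraction of activity retained. I will activate the first batch to 25 µmol per milliliter as planned, and assay the supernatant and washes along with the beads, so that any shortfall can be traced to poor binding or to inactivation.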